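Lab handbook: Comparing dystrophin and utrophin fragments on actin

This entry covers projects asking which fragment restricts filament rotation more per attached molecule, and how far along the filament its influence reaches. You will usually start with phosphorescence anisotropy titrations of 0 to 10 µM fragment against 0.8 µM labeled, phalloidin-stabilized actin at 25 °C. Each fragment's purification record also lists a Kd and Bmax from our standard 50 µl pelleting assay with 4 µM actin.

The recorded constants come from actin five times more concentrated than that in the cuvette. They are apparent values and may mispredict binding after dilution. Steps 1 and 2 matter most, because a twofold overestimate of occupancy halves the apparent effect per molecule and roughly halves fitted cooperativity.

1. Cosediment every fragment with 0.8 µM actin at 25 °C, matching label, phalloidin and buffer. Use 250 µl to keep the usual amount of actin in the pellet. Skip no fragment, because good agreement for one does not validate its relatives.

2. Span 0 to 10 µM and calculate v, the molecules bound per protomer, from these samples only. Subtract bound from total fragment to obtain free concentrations. Applying that depletion correction to the old constants is no substitute, since it assumes they still hold.

3. Draw the curve predicted from 4 µM over your measurements. Transfer failures are sparsely documented and unexplained, so this is how you learn whether yours is affected. Never apply a blanket correction factor. Extrapolate only for a fragment and range you have verified.

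4. Calculate θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))] from the initial anisotropy r0 and final anisotropy r∞. This expresses each decay as an angular amplitude.

5. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 and θsat describe bare and saturated actin. The exponent approximates the protomers affected per molecule. Because n = 1 gives a straight line, claim cooperativity only when the curve fits clearly better.

6. List θ0 − θsat and n separately. Their product is the effect per molecule at low occupancy, which alone cannot distinguish stronger restriction from longer reach.

7. Test for bundles, which can also restrict motion, using turbidity and FRET between separately labeled filaments. Include 20 mM MgCl2 as a positive control. Keep both readouts, because FRET can miss loose bundles.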